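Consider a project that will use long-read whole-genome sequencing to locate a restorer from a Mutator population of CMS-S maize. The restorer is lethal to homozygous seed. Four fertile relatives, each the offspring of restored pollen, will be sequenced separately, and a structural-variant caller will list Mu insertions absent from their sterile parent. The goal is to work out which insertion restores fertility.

Question 1. Which insertions should be retained, and why?

Retain those called in at least three relatives, and test any found in all four first. Although only restored pollen functions, the causal insertion sometimes goes undetected in one fertile relative. Requiring four calls can therefore remove it.

Question 2. With long reads, does an absence rule a candidate out?

No. It could still be a missed call or a sample mix-up, so retest by PCR with controls. Even a real absence could mean that the plant carries a new restorer at another locus. Such restorers do arise, but evidence that they explain noncarriers is thin, and the rate is unknown.

Question 3. How do you decide about a candidate with one confirmed noncarrier?

Cross that plant to a CMS-S carrier. About half defective kernels indicates the same locus, suggesting a linked gene or another lesion in the candidate. Normal kernels point to another restorer. In that case, keep the candidate, and accept it if independent alleles restore fertility and fail to complement seed lethality.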